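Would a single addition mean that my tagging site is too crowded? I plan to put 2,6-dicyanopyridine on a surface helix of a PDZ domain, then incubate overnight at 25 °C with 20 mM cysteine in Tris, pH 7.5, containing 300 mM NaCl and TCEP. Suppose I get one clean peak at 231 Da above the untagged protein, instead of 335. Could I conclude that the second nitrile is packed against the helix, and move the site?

That inference reads structure from an unfinished reaction, which works only if the same conditions would finish it at an unobstructed site. When successive additions are slower than related chemistry leads you to believe, an intermediate can accumulate so cleanly that it looks like a physical limit.

Your +231 Da species is just such an intermediate. Below 100 mM aminothiol, this tag tends to stop after one addition, even overnight. Your salt helps, since without it dilute cysteine may not add at all. That might reflect shielding of charges, although the mechanism hasn't been established. Either way, the peak wouldn't demonstrate crowding, and a new mutant could well give you the same result.

Converting both nitriles takes concentrated aminothiol as well as salt. Keep the 300 mM NaCl and raise cysteine to 0.5 M, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP. Adjust to pH 7.5, incubate for 30 minutes at 25 °C, and look for +335 Da. If +231 persists, verify the final salt and cysteine concentrations before moving the site.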